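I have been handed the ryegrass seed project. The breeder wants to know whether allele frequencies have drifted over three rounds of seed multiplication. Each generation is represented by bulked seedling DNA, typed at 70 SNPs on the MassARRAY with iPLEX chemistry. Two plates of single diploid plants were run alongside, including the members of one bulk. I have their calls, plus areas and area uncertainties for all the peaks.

A quick ratio of raw areas could have me reporting that a lost allele is still present. An empty position often gets some area, probably from baseline noise, and a false 1 beside a true 9 looks like ten percent.

So I will subtract the uncertainties first, in plants and bulks alike: x = area_A − uncertainty_A and y = area_B − uncertainty_B. Totals under about 3 become missing, and leftover negatives become zero. My proportion is p = atan2(y, x)/(π/2), in radians. This should remove much of a false peak while hardly changing the balance of two real ones. The support comes from a single panel, so I will plot intensity against p both ways and look for tighter homozygotes.

Would correcting heterozygote imbalance finish the job? No, because if BB plants average 0.8, a fixed bulk would still look variable. For each SNP I need all three genotype means, pinned to 0, 0.5 and 1, with linear interpolation between them and clamping outside.

Before declaring any allele lost, I will check the bulk with known members, since subtraction could erase faint real peaks.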